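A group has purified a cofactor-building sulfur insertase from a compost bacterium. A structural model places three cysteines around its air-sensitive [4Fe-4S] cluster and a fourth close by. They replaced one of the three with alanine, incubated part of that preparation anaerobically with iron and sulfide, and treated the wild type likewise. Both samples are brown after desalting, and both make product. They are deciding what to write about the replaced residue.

**1. Can they conclude that it is not a ligand?**

No. After reconstitution, a site missing one of three ligands can look fully loaded and keep over half its activity, probably because abundant iron and sulfide compensate for weak binding. How often this happens is uncertain, and many enzymes are inactivated by one substitution.

**2. How can the leftover protein help?**

It may reveal the defect that loading concealed. They should calculate (variant A410/A280)/(wild-type A410/A280) for both untreated and reconstituted material, purifying afresh if air exposure differed. A value around one-half beforehand and near one afterward would point to a weakened site.

**3. Which constructs should follow?**

They should complete the singles, make every pairwise double and the triple, and verify folding. After identical reconstitution, activity that falls with each added substitution supports the model. The triple is the candidate negative control, a role no single can be trusted to fill. They should also replace the fourth cysteine alone and with its neighboring ligand, since a sharp extra loss would suggest that it stands in.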